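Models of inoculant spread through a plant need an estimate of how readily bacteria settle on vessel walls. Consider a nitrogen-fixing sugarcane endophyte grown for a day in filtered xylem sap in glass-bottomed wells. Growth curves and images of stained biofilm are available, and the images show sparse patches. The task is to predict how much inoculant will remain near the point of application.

The customary approach fits attachment directly to these images, which wrongly assumes that glass behaves like a cellulose-rich wall. In sap, bare glass can support severalfold less coverage than a wall-like surface. The model could therefore underestimate retention even with an accurate growth term.

The measurement should first be repeated on carboxymethyl cellulose anchored through coupled dopamine. Glass is covered with the conjugate at 0, 5, 10 or 20 mg/mL, with 20 µL of 1 M NaOH added per mL, held overnight at 37°C, and rinsed three times. Cultures are grown as before, stained for 25 minutes with 1% crystal violet, and washed three times. Coverage equals stained area divided by total area, averaged over at least ten fields and repeated with independent cultures. The preferred coating is the one that best distinguishes cultures from identically treated cell-free wells.

The model is then run with both bare and coated values. Neither is definitive, because support for the coating is limited and its effect may arise from wettability or dopamine. Static wells also omit flow, which changes accumulation.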